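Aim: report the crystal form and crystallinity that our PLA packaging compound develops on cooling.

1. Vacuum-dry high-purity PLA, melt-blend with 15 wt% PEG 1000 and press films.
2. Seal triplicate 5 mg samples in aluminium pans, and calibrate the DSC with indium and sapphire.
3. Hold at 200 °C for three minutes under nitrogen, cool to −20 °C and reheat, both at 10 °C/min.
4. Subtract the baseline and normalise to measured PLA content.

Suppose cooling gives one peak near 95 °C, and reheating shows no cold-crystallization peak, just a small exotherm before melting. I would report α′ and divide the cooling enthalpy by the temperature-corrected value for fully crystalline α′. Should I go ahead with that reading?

Your calculation depends on knowing the crystal form, so I looked at what else could produce this trace. Hydrolysis at 200 °C could speed crystallization, but drying, nitrogen and a short hold limit that risk. PEG 1000 can crystallize itself, but it does so near room temperature or below, well clear of your peak. You have also corrected for its mass. The absence of cold crystallization suggests that crystallization largely finished on cooling, although it says nothing about which form grew.

The harder question is what PEG does to the PLA crystals. The familiar rule that α′ forms below about 100 °C and α above about 120 °C belongs to neat PLA. At 15 wt%, PEG lowers the glass transition by roughly 25 to 35 degrees and makes the chains much more mobile, which can allow ordered α packing at lower temperatures. A peak at 95 °C could therefore represent α or a mixture, and a single peak does not exclude two forms growing together.

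The small exotherm is consistent with α′ converting to α, but it could also come from a minority of α′, or from thin α lamellae melting and recrystallizing. The distinction matters because the reference enthalpy of α′ is roughly a quarter lower than that of α. If the crystals are mostly α, you would overstate crystallinity by roughly a third, and the temperature correction would not remove that error.

I would hold off on the α′ assignment and add one measurement: wide-angle X-ray scattering on a sample given the same DSC cooling, without reheating. Use the positions of the two strong reflections and the presence of the weaker α reflections to choose the reference enthalpy, giving a range if both forms appear. Until then, report the enthalpy per gram of PLA. I am fairly confident that this trace cannot settle the form, though α′ may still prove correct.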